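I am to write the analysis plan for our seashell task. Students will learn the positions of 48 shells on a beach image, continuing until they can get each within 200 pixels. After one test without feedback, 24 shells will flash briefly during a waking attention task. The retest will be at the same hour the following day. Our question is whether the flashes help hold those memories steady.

What would a steady memory look like here? A student could pass training with a shell well off target, and the test won't correct it. I should expect about three placements in four tomorrow to be nearer the student's own answer than the real spot.

Could I just subtract the initial error? No. A shell placed 70 pixels left today and 70 pixels right tomorrow would score zero change after travelling 140. It would look identical to one that never moved.

So I need the coordinates from both tests, and the straight-line distance between each shell's two placements. That is its drift. I'll drop wild initial guesses, which anchor nothing, and balance flashed and unflashed shells on initial error. Then I'll compare mean drift between sets within students.

Small drift won't tell me that the original learning survived, since students might be remembering their test answer. It won't tell me they are right, either. I'll register drift as primary and put distance from the true spot in the same table.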